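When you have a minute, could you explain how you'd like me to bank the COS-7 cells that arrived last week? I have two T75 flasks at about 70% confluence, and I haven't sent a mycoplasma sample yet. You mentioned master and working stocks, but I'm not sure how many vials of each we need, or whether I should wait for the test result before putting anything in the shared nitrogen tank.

Aim for about ten master vials and twenty working vials, and keep them out of the shared tank until the mycoplasma result is negative.

Send spent medium now, ideally after two to three days on the cells without antibiotics. Freeze one flask today as two or three backup vials, and expand the other for the master bank, handling it separately from clean cultures.

Freeze 1 to 2 million cells per vial in 1 mL of complete medium with 10% DMSO, using a controlled cooling container at -80 °C. They can wait there for a couple of weeks. Label with line, passage, date and initials.

Once cleared, move them to nitrogen, then thaw one master vial to check recovery and grow the working bank. If positive, discard them and request replacements.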